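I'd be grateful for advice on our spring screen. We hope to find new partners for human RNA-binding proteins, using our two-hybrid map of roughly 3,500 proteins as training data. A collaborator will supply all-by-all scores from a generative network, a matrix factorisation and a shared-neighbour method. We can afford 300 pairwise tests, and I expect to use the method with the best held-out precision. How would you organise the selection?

Start by asking how many of each method's top 300 have the same protein on both sides. On human two-hybrid data, an apparently outstanding model can offer almost nothing else, probably scoring well because self-pairs are positive some forty times as often as other pairs. You could get plenty of positive wells and scarcely one new partner.

If those entries are common, have your collaborator evaluate the diagonal separately and redo the main comparison without it. That means removing self-pairs and training pairs from all three candidate lists, removing self-interactions from the held-out set, and taking a fresh top 300. Compare precision and precision-recall area, and believe an advantage in partner finding only if it persists. Check also that the leader beats multiplying the proteins' training interaction counts and is not confined to a few hubs or families.

Reserve wells for positive and random reference pairs, and report any homodimer tests separately. I can't predict your yield, but the best first use of the remaining wells is the top of the winning off-diagonal list.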